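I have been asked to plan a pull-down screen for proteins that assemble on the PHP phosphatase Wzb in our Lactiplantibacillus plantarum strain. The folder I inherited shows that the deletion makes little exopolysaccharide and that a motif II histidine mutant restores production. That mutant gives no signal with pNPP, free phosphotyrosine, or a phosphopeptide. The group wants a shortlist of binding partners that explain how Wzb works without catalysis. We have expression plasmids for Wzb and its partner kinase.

Results like these can come about in two ways. Either the cell needs only the presence of Wzb, or the mutant still dephosphorylates the kinase despite failing on small substrates. Contacts with a whole protein might compensate for a weakened metal site, or a slow enzyme might simply have enough time. Three negative assays cannot separate these explanations, because none used the kinase. The screen assumes the first explanation, so I need to settle this before ordering beads.

1. I will make several more active-site mutants, above all an alanine substitution of the catalytic arginine in motif III. That is my best candidate for a dead enzyme, though it needs testing too.

2. I will purify the kinase's catalytic domain from E. coli and confirm that it comes out autophosphorylated.

3. I will combine 5 µg each of kinase and phosphatase in 50 µl with 1 mM manganese chloride at pH 8, for two hours at 37°C. I will tune pH and metal with wild type first, since it may barely work at pH 7. Every run gets wild-type, no-enzyme, and EDTA controls.

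4. I will blot for phosphotyrosine and total kinase. The fraction remaining is their ratio in the sample divided by their ratio without enzyme. Only a value near one after long incubation counts as inactive. Comparing rates would take shorter times and less enzyme.

5. I will put wild type and a mutant that passes into the deletion, then check polysaccharide, protein abundance, folding, and kinase phosphorylation.

If that mutant rescues while the kinase stays hyperphosphorylated, the screen has a sound basis and I have my bait. If it is stable and folded but fails to rescue, catalysis is probably required, and I will propose studying kinase regulation instead. There is too little evidence to say how often histidine mutants mislead, so our own blot will have to decide.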